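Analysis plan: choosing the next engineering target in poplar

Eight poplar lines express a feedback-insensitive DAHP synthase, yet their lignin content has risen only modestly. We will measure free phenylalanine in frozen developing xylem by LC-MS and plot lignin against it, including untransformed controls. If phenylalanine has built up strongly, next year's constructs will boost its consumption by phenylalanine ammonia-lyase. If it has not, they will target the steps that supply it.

The decision requires distinguishing phenylalanine from its precursor arogenate, which these lines may accumulate. Unbuffered extraction converts roughly half of that precursor to phenylalanine, so a blockage in supply could look like a surplus and send us after the wrong enzyme.

We will therefore partition methanol:chloroform extracts with cold 1% 2-amino-2-methyl-1-propanol at pH 10 and reconstitute the freeze-dried upper phase in 80% methanol with 1 mM NaOH. Zwitterionic HILIC will resolve the compounds, both of which give m/z 164.071 in negative mode. Only the peak coinciding with authentic phenylalanine will enter the lignin plot. The later peak will be reported as arogenate.

Because the bias in poplar is uncertain, the extraction solvent will contain 10 µM ¹⁵N-arogenate. The converted fraction, f, is moles of ¹⁵N-phenylalanine at phenylalanine's retention time divided by moles of label added, adjusted for aliquots and recovery. We expect 0.05 or less. Spurious phenylalanine is about f times the recovery-corrected arogenate pool, and we will choose the downstream target only if the surplus survives subtracting it.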